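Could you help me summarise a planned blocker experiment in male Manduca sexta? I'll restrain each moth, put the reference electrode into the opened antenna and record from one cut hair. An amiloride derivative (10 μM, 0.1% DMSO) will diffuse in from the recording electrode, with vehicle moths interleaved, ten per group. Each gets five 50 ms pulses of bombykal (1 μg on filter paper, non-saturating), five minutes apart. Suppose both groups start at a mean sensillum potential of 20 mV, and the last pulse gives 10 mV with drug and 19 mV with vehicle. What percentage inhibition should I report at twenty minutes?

I'll start with whether tip recording suits this animal. The method was developed on the long pheromone hairs of silkmoths, and it relies on a hair that can be clipped without destroying the neurons, lymph that exchanges with the electrode solution, and a tight epithelium separating that lymph from the haemolymph. Male Manduca have the same kind of long trichoid hairs, with a bombykal-sensitive neuron inside, so I see no missing property.

I do wonder whether cutting, DMSO or repeated stimulation could make the response fade and imitate a gradual block. To explain this result, those effects would have to remove about half the response. The interleaved vehicle moths receive the same cut, solvent and pulses, yet lose only 1 mV in 20, or 5%. That fits with brief, non-saturating pulses given five minutes apart, and it is small enough to correct for.

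I also wonder whether an amiloride derivative could act on ion transport in the supporting cells, lowering the transepithelial potential that helps drive the response. It would take a substantial fall to account for a halving, and the standing potential in the same traces would show it. Even then, the drug would still be inhibiting the sensillum potential, so this bears on which target I could name and leaves the percentage alone.

Five pulses starting at time zero put the last at twenty minutes. The drug group then retains 10/20, or 50%, of its starting response, and the vehicle group retains 19/20, or 95%. Inhibition relative to vehicle is therefore 1 − (0.50/0.95), or 47.4%. I would report about 47% inhibition of the bombykal-evoked sensillum potential at twenty minutes, relative to time-matched vehicle, with 10 μM drug in the recording electrode.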